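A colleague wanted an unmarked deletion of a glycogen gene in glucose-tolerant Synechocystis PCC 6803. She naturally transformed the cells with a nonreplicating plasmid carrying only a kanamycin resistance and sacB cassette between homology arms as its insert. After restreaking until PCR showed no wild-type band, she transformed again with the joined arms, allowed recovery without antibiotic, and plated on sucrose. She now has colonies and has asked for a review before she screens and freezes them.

Such colonies arise when recombination removes the cassette and cells lacking sacB survive on sucrose. Had she used inducible Cas9, we would ask whether leak killed transformants or weak induction left some of the roughly twenty chromosome copies unedited, and we would recommend Ptrc with riboswitch B. Her constructs encode no nuclease, so there is no such expression to balance. Her routine is sound. She should confirm kanamycin sensitivity, check by PCR that only the deletion allele remains, sequence the junction, and freeze the confirmed clones.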